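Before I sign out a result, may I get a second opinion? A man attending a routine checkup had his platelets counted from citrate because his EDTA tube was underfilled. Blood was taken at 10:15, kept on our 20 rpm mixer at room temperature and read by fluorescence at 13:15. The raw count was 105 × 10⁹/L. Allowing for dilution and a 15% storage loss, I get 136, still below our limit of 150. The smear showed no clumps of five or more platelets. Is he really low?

Probably not. Your 15% allowance suits a tube standing in a rack. Three hours of continuous turning causes enough extra clumping to double that loss, to around 30%. Your smear rule can overlook the smaller aggregates.

First, keep the dilution correction: 105 × 1.1 = 115.5. Then divide by 0.70, which gives a fresh count of about 165. His circulating count could be somewhat higher, since citrate can read around a tenth below EDTA even when fresh.

Next, report the dilution-corrected measurement with a comment describing the handling. Identify 165 as a rough estimate, because patients vary considerably and the typical loss may differ on your equipment.

Finally, request another sample and analyze it promptly before anyone diagnoses thrombocytopenia. EDTA is best unless it makes his platelets clump, and its counts change very little on a mixer. Otherwise, count citrate immediately, or use magnesium sulfate if a wait is unavoidable. That tube is stable upright but also loses about a third after three hours of rotation, so invert it only at collection and just before counting.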